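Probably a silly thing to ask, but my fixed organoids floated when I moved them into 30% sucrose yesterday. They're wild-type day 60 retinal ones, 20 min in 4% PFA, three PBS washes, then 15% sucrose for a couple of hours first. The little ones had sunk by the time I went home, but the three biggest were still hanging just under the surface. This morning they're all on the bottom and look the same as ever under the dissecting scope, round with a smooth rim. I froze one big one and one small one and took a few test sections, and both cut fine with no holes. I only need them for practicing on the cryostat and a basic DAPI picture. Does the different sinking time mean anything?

No, nothing is wrong. Fixed organoids float at first because 30% sucrose is denser than they are, and they sink as it soaks in. Bigger ones simply take longer, so a few hours for the small ones and overnight for the largest is normal. Sinking is the usual sign that they're ready, and your clean test sections confirm it.

Go ahead and embed the rest. They can wait a few days in sucrose at 4°C if needed. Remove the excess sucrose, let them sit in OCT for 15 to 30 minutes, then move them into fresh OCT and freeze on dry ice. Grouping three to five at the same depth gives you more tissue per section. Mark their position on the mold, since they're hard to see once the OCT turns white, and store the blocks sealed at -80°C.

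For practice, let a block warm up in the cryostat for about 30 minutes, then cut at 10 to 14 µm at around -20°C, or keep the settings that just worked. Collect on charged slides and air dry for 30 to 60 minutes. If sections crack, go a couple of degrees warmer, and if they bunch up, go colder.

For the picture, wash off the OCT in PBS, stain with about 1 µg/mL DAPI for 5 to 10 minutes, rinse and mount. Choose a section near the middle of an organoid, where you should see a thick band of closely packed, radially arranged nuclei.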